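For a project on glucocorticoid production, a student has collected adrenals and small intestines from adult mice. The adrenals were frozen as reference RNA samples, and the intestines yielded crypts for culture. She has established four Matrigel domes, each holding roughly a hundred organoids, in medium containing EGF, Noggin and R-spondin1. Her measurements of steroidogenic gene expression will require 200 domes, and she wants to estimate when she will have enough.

Start with what produces each organoid. A crypt carries stem cells that renew themselves and generate new crypts. After fragmentation, these each found another organoid, so the number of domes grows geometrically:

Domes after n passages = starting domes × s^n, where s is the sustainable split factor.

This reasoning would fail for primary adult human adrenocortical cells. They proliferate little and rely on self-assembly, which gel probably hinders. Most are lost when passaged from domes, and even in the matrix-free suspension they need, expansion wanes after about three passages.

The student's living cultures are intestinal crypts, however. They have the stem cells that the calculation assumes, and matrix supports their growth. She should continue in Matrigel.

Rearranging gives n = log(target ÷ start) ÷ log(s). With 1:3 splits, log(50) ÷ log(3) is about 3.6, which rounds up to four passages. She should fragment and re-embed every five to seven days and allow about a month, adjusting s if the domes fail to regain their density between splits.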